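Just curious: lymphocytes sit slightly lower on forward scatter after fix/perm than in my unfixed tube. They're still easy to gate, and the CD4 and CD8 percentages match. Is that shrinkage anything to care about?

No, that's normal. Fixation and permeabilisation change the cells' size and refractive index, so lymphocytes commonly sit lower on forward scatter, and side scatter can shift too. With a distinct population and matching CD4 and CD8 percentages, you can carry on as you are.

Just draw the scatter gate on the fixed cells rather than copying it from the unfixed tube. Check that the forward scatter threshold isn't clipping the bottom of the population, since events below it are never recorded. If they sit close to the cutoff, lower the threshold or raise the forward scatter gain a little, then save that as your setting for fixed samples.

Keep the kit and fixation time consistent so the shift stays similar between runs, and put your unstained and FMO controls through the same fix/perm, because it can also change autofluorescence.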